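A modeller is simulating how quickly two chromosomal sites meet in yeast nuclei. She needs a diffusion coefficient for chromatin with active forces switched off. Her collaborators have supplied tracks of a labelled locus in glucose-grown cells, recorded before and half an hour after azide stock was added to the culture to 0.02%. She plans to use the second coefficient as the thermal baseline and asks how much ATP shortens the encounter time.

The azide went straight into a growing culture. That route slows chromatin roughly twice as much as the same dose given in glucose after a sugar-free wash, so her baseline depends on a handling choice.

Follow the number through. In a simple diffusion-limited search, encounter time scales as 1/K, where K is the MSD slope. With slowing s = 1 − K(treated)/K(untreated), time increases by 1/(1 − s). Losing four fifths of mobility gives a fivefold increase, whereas losing a third gives only 1.5-fold. Direct addition acidifies the cytosol more, which may explain the gap, and her model would credit all of it to ATP.

She should request both deliveries in parallel. For the washed arm, rinse about five times without sugar, resuspend in 2% glucose with 0.02% azide, and wait 30 minutes. Include untreated, starved and washed-then-refed controls, measuring ATP, cytosolic pH and volume throughout. Match acidification with sorbate and shrinkage with 0.4–0.8 M NaCl. If either reproduces the slowing, the coefficient cannot be assumed purely thermal. These rough sizes rest on one locus, so she needs values for hers.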